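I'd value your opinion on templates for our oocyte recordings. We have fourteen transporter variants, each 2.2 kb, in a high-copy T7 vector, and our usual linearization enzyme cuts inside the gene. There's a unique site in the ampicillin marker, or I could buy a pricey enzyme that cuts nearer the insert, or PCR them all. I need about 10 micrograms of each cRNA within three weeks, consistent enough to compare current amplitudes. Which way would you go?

I'd PCR them all. One primer pair gives fourteen templates with matching ends, and errors from a proofreading polymerase are too scattered to affect your currents.

- Put the forward primer upstream of T7 and the reverse just beyond the 3' UTR and poly(A) tract. If the tract is absent or unstable, encode it in the reverse primer.
- Use 1 to 5 ng plasmid per 50 µl and about 25 cycles. Check for single bands and column purify.
- Transcribe 0.3 to 0.5 µg per 20 µl capped reaction for two hours, using one master mix. Expect roughly 15 to 25 µg each.
- Treat with DNase, purify, check on a denaturing gel and freeze aliquots at matched concentrations.

Try wild type in the first week. If PCR proves troublesome, or you'll remake these for years, buy the enzyme, checking that it spares all fourteen variants. The ampicillin site typically adds a kilobase or more of vector RNA after the poly(A), which can lower expression. If that stretch crosses the pUC origin on your map, T7 can also stop there, giving two lengths that both encode the transporter but make molar dosing less certain. I'd use it only if wild type gives ample current and the band pattern matches across variants.

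Oocyte batches will probably vary more than your RNA, so inject wild type into every batch, normalize to it and use at least three frogs. Confirm any surprising variant with a second RNA prep.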